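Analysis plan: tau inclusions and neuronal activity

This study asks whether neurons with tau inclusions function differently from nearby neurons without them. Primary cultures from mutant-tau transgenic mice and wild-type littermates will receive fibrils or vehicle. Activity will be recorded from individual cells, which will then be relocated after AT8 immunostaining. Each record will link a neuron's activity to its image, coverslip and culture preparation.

Inclusion-negative neighbours will be compared with unseeded mutant-tau neurons before serving as controls. Detergent extraction can hide seed-induced staining, and impaired controls would shrink the measured effect. Because reports are limited and mixed, we will first pilot AT8 staining without extraction.

If it separates seeded from unseeded cultures, recorded cells will remain unextracted and be scored blind as inclusion-bearing, early-pathology (diffuse or punctate signal above the unseeded baseline) or apparently unaffected. If AT8 is high regardless of seeding, we will classify inclusions using MC1, pFTAA or extraction and omit the early-pathology class.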